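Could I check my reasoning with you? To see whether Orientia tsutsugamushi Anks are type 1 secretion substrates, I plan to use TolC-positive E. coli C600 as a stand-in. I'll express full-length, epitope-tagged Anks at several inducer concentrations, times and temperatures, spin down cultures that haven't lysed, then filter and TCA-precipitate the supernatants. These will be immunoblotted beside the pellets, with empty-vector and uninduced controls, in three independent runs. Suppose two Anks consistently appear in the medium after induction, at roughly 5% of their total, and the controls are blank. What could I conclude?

Let me think about what else could put 5% of a protein in the medium. Inducing a foreign protein can stress the envelope or lyse a minority of cells, and losing roughly one cell in twenty would be enough. That culture would still look healthy and turbid. Filtration removes intact cells but passes whatever they have spilled.

Would your controls reveal this? The empty-vector and uninduced cultures contain little or no tagged protein, so they would be blank either way. Leakage would also repeat across runs, and it could affect just two Anks if those were the most toxic, abundant or soluble.

Then there is the machinery. TolC is only the outer membrane channel. Type 1 secretion also needs an inner membrane ABC transporter and an adaptor, such as HlyB and HlyD, and a K-12 strain like C600 lacks the haemolysin system. That makes leakage a serious contender.

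I would blot the same fractions for a cytoplasmic protein such as GroEL, to see whether a similar percentage escapes. I would also compare cells with and without HlyBD, alongside an isogenic tolC mutant, at matched Ank expression and with a known substrate as the positive control. Transporter-dependent release well above the cytoplasmic marker would support secretion.

As planned, you could conclude only that two Anks reach the medium after induction. You could not yet call them type 1 substrates.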